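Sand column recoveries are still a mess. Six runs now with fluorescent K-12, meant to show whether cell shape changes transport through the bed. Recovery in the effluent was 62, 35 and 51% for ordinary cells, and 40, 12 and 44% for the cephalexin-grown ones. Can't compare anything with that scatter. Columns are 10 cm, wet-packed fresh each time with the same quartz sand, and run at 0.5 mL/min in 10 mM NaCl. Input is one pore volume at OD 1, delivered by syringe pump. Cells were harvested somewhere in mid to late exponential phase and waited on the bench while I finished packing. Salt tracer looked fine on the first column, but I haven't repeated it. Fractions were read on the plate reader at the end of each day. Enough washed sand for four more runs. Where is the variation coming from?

I suspect cell preparation most, then packing, though six runs can't separate them.

- Harvest age and waiting change stickiness, motility and length. Pack first, then fix harvest OD, cephalexin time and the delay before injection.
- Packing changes straining, especially for long cells. Weigh the sand, exclude air and run the tracer every time.
- Cephalexin can increase clumping through the adhesin Antigen 43, and trapped clumps could mimic a shape effect. Check both inputs by microscopy. If they clump, try a strain lacking it (Δflu) for both shapes and recheck.
- Cells can settle in the syringe. Mix just before loading, and sample the inlet at the start and end to check delivery.
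- Fluorescence can drift while fractions wait. Chill them alongside standards from each input.

Test clumping, delivery and signal drift without sand first. Then run two same-day pairs, splitting one culture into treated and untreated each day. If tracers and inputs agree but recovery ratios don't, wash more sand for replicates before claiming a shape effect.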